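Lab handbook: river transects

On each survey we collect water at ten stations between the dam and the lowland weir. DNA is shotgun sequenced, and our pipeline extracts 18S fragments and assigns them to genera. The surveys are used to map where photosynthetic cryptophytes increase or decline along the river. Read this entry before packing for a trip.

1. **Preserve cells at every station, because the map must come from plastid-bearing cells.** Shotgun sequencing avoids primer bias, but 18S fragments still cannot show a chloroplast. Aplastidic cryptophytes apparently fall within photosynthetic genera and survive removal of CRY1 and Goniomonas.
2. **Prepare two aliquots.** Keep one in Lugol's solution. Fix the other with Lugol, formaldehyde and thiosulfate, filter at 0.8 µm within 24 hours, and freeze. Thiosulfate clears iodine that would mask fluorescence.
3. **Settle the first and measure cryptophytes with chloroplasts.** Concentration times mean cell volume, summed across taxa, gives the biovolume to map.
4. **Run CARD-FISH on the filter with CryptoB and, separately, a CRY1 probe.** Counterstain with DAPI and score chloroplast autofluorescence, checking specificity and a known phototroph. Aplastidic cells minus CRY1 estimates what excluding that lineage overlooks. This matters because the evidence is sparse and comes from standing water.
5. **Display reads separately.** The plastidic share may change downstream, so one station cannot calibrate the others.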